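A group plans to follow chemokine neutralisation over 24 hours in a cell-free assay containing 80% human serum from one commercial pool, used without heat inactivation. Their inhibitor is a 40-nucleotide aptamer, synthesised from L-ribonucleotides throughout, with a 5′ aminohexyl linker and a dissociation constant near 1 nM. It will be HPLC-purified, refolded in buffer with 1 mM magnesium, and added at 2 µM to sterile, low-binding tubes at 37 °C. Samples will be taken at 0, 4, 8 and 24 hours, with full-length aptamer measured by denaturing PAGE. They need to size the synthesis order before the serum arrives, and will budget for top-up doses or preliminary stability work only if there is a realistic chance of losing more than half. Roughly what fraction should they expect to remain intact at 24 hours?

Ordinary unmodified RNA would disappear quickly in 80% serum that hasn't been heat inactivated, but this aptamer is made entirely of L-ribonucleotides. Serum nucleases are chiral enzymes that recognise the natural D backbone, and they essentially don't cut its mirror image. That includes the 3′ exonucleases, so the lack of a 3′ cap doesn't worry me, and neither does the nuclease activity of this particular pool.

Chemical cleavage is indifferent to handedness, since the 2′ hydroxyls are still there. However, it is slow at 37 °C with roughly millimolar magnesium and calcium. Assuming a fairly generous typical rate of one cleavage per million linkages per minute, 39 linkages over 1,440 minutes would cost about 5% of the molecules. Serum can become more alkaline as it loses carbon dioxide, but losing half would take more than ten times that already generous rate, which is unlikely in closed tubes.

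Could material go missing without being cut? At 2 µM in low-binding tubes, with abundant serum protein to coat the surfaces, adsorption should be minor. Binding to chemokine or other proteins leaves the aptamer intact and should be reversed by denaturing sample preparation. The aminohexyl linker offers no route for nucleases into the backbone. And the rapid loss of small aptamers from the circulation through the kidneys has no counterpart in a tube.

I would expect about 95% to remain full length at 24 hours, probably indistinguishable from the starting sample within the precision of the gel. I'm very confident that well over half will survive. They should size the order for a single 2 µM dose per reaction, with no budget for top-ups or preliminary stability work.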